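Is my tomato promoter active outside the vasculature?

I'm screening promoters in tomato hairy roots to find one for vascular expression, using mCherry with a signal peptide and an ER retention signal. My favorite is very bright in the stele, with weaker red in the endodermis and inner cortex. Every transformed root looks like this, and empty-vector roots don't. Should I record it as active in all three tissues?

Best answer: ER-targeted mCherry constructs can also produce free mCherry, which travels through plasmodesmata, so faint neighbors may only be receiving protein. Repeated transformations would repeat that halo.

Zoom in, expose for the dim cells, and take thin confocal sections through their nuclei. Count cells showing an ER network and a ring around a dark nucleus. Filled nuclei and cytoplasm, fading outward, suggest movement, without excluding weak expression. The evidence comes from Arabidopsis, so check in tomato by driving ER-targeted YFP from your promoter and imaging at comparable sensitivity.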